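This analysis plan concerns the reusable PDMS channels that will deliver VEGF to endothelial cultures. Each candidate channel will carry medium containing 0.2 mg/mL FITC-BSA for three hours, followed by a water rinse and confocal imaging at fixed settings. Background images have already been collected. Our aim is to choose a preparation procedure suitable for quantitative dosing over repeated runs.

We will compare untreated channels with channels coated with 0.5 wt% MPC polymer (Lipidure-CM5206) from either ethanol or 1:9 (v/v) ethanol/chloroform, applied in a hood and fully dried. Residual adsorption will equal (coated − background)/(untreated − background).

The chloroform mixture is our intended procedure, because swelling probably fixes the polymer within the surface. Pure ethanol barely swells PDMS and can leave the ratio near one. We will repeat imaging after ethanol washing and heat sterilisation, which the mixture's coating should withstand. Existing evidence is narrow, so VEGF delivery will be verified separately.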